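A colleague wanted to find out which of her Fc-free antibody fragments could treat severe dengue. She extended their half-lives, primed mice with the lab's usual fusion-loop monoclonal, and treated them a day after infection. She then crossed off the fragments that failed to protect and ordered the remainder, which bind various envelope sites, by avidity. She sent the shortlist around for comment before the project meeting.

The crossed-off fragments deserve another test. Treatment seems to work partly by outcompeting the antibodies that enhance infection, so this screen favors whatever competes with one monoclonal. Patients carry a different mixture. Switching to mouse immune serum could also reject useful candidates.

She should obtain sera from at least two people who recovered from a primary infection with a serotype other than her challenge serotype. After finding each serum's peak enhancing dilution on K562 cells, she should incubate virus with serum, then fragment, add cells, and read infection at 48 hours. Dividing percent infected with fragment by percent infected with serum alone measures suppression, with lower being better. That is a sounder guide than avidity or neutralization when binding sites differ.

Next she should pilot those sera in mice and repeat the treatment experiment with every fragment, including nonbinding, known protective, and nonimmune-serum controls. Those outcomes should decide the cuts.

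Support for this approach is limited and comes from whole antibodies, so she should confirm that suppression and survival agree for her fragments.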